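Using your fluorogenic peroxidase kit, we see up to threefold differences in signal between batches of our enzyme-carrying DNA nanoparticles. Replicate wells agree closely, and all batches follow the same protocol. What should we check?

The likeliest cause is that your batches contain different amounts of active enzyme per particle. Close replicates make pipetting an unlikely culprit, and matching samples by DNA concentration does not match their enzyme content.

First, run all batches on one plate with fresh working solution, a no-enzyme blank and a free enzyme standard curve. Compare initial slopes at three dilutions, and include each batch spiked with a known amount of enzyme. Then work through these causes:

1. Loading or conjugate activity may vary. Differences that persist on dilution, with normal spike recovery, point here or to the next cause. Measure enzyme per particle with a fluorescent label or quantitative protein gel, and make future batches from one aliquoted conjugate lot.

2. Cleanup may leave varying amounts of free enzyme. Spin a sample through a filter that retains particles but passes free conjugate, and assay the filtrate. If it is active, add washes or switch to gel or size exclusion purification.

3. Particle concentration may be wrong. Leftover strands inflate A260, and aggregates remove material from solution. Compare band intensities on an agarose gel, and normalize to the intact particle band.

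4. Something carried over may interfere. Poor spike recovery points to inhibitors such as azide or reducing agents such as DTT. Exchange all batches into the same buffer, keeping the magnesium your particles need.

5. The assay may drift between days. If the differences disappear on the shared plate, prepare peroxide fresh, protect the substrate from light, and fix the temperature, gain and read time.

Use low-binding tubes and about 0.1 mg/mL BSA for dilutions, since dilute enzyme is easily lost to plastic. If some variation remains, report activity as free enzyme equivalents and keep aliquots of one reference batch to run on every plate.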